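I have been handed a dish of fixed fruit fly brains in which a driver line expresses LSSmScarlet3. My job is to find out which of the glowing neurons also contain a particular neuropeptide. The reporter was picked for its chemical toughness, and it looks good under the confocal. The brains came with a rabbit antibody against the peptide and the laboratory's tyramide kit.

Normally I would start by blocking peroxidase, choosing 0.3% hydrogen peroxide to be kind to the sample. But 15 minutes of that on the bench can turn LSSmScarlet3 completely dark. Its tolerance of acid and denaturants does not carry over to peroxide, and I need its glow to find my neurons.

So I will drop the block and use a far-red dye-conjugated secondary. If the peptide needs amplifying, I will try tyramide without pretreatment, including a brain with no peroxidase conjugate to judge background. Even the reaction buffer holds about 0.0015–0.003% peroxide, and no safe level is known, so I will develop briefly and test that step too. If blocking proves unavoidable, I will collect the red stacks first and register them afterwards.

The evidence is too sparse to predict the loss in fly brains. I will therefore image the same neurons before and after the full stain at fixed settings, beside a buffer-only brain, divide the background-corrected signal after by that before, and make sure the faintest neurons remain.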